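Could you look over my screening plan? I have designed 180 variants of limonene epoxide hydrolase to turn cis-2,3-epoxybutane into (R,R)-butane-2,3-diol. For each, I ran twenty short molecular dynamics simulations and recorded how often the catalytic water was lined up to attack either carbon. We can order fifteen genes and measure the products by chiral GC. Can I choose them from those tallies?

Yes, go ahead. Counting near-attack conformations becomes unreliable when the reacting carbons bear bulky or conjugating groups, such as phenyl rings, whose effects emerge close to the transition state. Your epoxide carries only methyl groups, so counting is a reasonable screen.

Apply identical distance and angle cutoffs throughout, pool each variant's runs, and estimate enantiomeric excess as (wanted count − unwanted count)/(total count). Order fifteen designs that consistently favor the (R,R) route and reach attack geometry often, then confirm their selectivity by GC.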